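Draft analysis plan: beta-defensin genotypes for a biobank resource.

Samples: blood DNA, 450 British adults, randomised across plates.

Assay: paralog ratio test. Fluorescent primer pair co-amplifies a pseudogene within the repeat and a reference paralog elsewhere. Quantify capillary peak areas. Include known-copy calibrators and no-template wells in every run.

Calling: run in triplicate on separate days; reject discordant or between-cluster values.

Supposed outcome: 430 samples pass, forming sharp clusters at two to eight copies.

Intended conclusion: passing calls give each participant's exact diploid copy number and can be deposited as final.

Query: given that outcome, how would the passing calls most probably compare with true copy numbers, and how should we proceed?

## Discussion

What does this assay count? It counts pseudogene copies that amplify, relative to reference copies that amplify. That equals defensin copy number if every repeat carries a working target and the reference has two working copies.

Could the DNA or the run distort that ratio? Blood avoids cell-line rearrangements. Shared primers largely cancel efficiency differences. Calibrators anchor the scale, and randomisation and separate days handle batch effects. With sharp clusters, I think noise and a general offset are small risks.

Where could a copy disappear unnoticed? At primer binding. A variant under a primer could silence one repeat, so five copies would read as four. A deletion or rearrangement separating the pseudogene from the defensin genes could do something similar. Losing one reference allele would double the ratio, so three would read as six. Gene conversion between paralogs could also move signal into the wrong peak.

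Would the filters catch these? Often they would not. The variants are inherited, so all three runs would agree. Many of the wrong values would also sit squarely in another cluster. Partial dropout might fall between clusters, but complete dropout can look perfect.

Who ends up among the twenty rejects? Probably a disproportionate number of high-copy carriers, because neighbouring ratios become proportionally closer. Dropping them would trim the upper tail.

I expect most passing calls to be exact, with a small minority reproducibly wrong, usually by one copy and occasionally by more. I am confident that this design cannot expose those errors, but unsure how common they are. For a resource promising individual genotypes, I would type all 450 with a second assay using different target and reference sequences, such as droplet digital PCR within a defensin gene. Deposit agreeing calls as final, and flag the rest as unresolved.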